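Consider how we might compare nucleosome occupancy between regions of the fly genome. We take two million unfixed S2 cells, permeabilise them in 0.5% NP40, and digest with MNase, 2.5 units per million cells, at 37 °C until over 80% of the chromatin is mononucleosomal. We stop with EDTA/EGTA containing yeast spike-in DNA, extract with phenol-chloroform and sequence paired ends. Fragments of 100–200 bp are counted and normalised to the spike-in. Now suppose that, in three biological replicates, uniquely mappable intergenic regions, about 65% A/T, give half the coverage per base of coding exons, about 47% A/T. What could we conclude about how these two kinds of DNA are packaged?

I am counting fragments that have been released but not yet destroyed, so I need to compare those two rates. MNase cuts linkers much faster than wrapped DNA, but it also prefers A/T to G/C, by roughly thirtyfold at individual sites. At over 80% mononucleosomes, linkers are nearly exhausted while the enzyme keeps attacking cores. A/T-rich nucleosomes tend to be released earlier and trimmed below 100 bp sooner.

Could that give a twofold difference? It takes only one extra half-life of decay, such as 40% survival against 80%. A core at 65% A/T has roughly twice as many A/T-only dinucleotides as one at 47%, so this is quite plausible. Library PCR could add further bias. The spike-in rescales both classes equally, and replicates repeat the same selection.

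I can therefore conclude only that intergenic DNA yields half as many nucleosome-sized fragments at this digestion point. Its occupancy might be lower, but equal packaging could give the same result. I would run a spike-normalised digestion time course, fit release and decay to estimate starting occupancy, and compare regions matched for base composition. Digested naked DNA would gauge sequence bias, and an MNase-independent method, such as methyltransferase footprinting, would test any remaining difference.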